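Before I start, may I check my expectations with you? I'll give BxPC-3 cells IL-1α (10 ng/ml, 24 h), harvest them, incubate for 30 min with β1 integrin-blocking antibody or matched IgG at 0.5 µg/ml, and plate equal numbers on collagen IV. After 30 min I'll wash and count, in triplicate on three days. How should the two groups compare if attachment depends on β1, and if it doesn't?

Attachment to collagen IV within 30 minutes is mediated mainly by α1β1 and α2β1 integrins. Both groups receive the same cytokine treatment and harvest, and the matched IgG accounts for nonspecific antibody effects, so a difference in retained cells should reflect β1 function.

One possible confusion is that blocking integrins can promote apoptosis, which would also lower the count. However, antibody exposure lasts only about an hour, including plating. A large fraction of the cells would have to die in that time to mimic substantial blockade, whereas death from lost attachment generally takes many hours, and carcinoma cells tend to resist it. This is not a credible explanation here.

The antibody concentration matters more for interpretation. At 0.5 µg/ml, IgG is about 3 nM, below the roughly 5 to 20 µg/ml often used to ensure saturation. A high-affinity blocking clone can still occupy most receptors at that level, and roughly 2 × 10¹² molecules per ml should exceed the receptors on a few hundred thousand cells per ml. A weaker clone or a dense suspension could leave enough free β1 to support attachment. That would shrink a real difference but could not create one, so it chiefly affects the reading of a weak or negative result.

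If attachment depends on β1, the blocking antibody should leave clearly fewer cells than IgG, although inhibition may be partial. This is the likelier outcome on collagen IV. If attachment does not depend on β1, the counts should be about equal. Before equal counts are taken as independence, saturation should be confirmed by flow cytometry or the assay repeated at about 10 µg/ml. A reduction would show that IL-1α-treated cells use β1 to attach, while assigning the cytokine-induced increase specifically to β1 would need the same pair of groups without IL-1α.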